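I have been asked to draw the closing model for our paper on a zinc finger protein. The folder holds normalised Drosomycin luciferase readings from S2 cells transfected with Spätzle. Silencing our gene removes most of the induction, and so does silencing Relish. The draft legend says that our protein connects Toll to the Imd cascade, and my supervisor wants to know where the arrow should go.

I cannot draw that arrow yet. Toll-driven Drosomycin activity in these cells can itself require Relish along with Dorsal, so our data do not implicate the Imd cascade. Other labs' findings are inconsistent, which means checking our stock.

I will request MyD88, Imd and Kenny knockdowns, expressing each normalised signal as a percentage of induced GFP dsRNA wells. The last two must demonstrably suppress E. coli-induced Attacin A. If only MyD88 silencing removes Spätzle induction, I will show our protein as required for the Toll response, with its position unresolved.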